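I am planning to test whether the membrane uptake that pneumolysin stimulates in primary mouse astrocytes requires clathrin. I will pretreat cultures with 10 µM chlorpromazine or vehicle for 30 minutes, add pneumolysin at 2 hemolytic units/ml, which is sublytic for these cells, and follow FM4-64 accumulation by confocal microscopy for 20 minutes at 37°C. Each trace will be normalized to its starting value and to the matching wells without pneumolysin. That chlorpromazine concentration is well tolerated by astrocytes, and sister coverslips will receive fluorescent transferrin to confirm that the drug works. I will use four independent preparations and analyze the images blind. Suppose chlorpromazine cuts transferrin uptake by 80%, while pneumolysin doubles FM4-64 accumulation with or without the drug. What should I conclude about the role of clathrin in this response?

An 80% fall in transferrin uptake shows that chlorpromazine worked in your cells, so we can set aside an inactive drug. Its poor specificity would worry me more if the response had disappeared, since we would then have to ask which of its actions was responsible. But are the cells still intact in the wells that receive both agents? The drug is tolerated without toxin, and the toxin is sublytic without drug. Chlorpromazine inserts into membranes and pneumolysin makes pores in them, so together they might injure cells that cope with either alone.

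That would matter for FM4-64, which could leak in and stain internal membranes, or be carried in during membrane repair. The drug might then block the usual uptake while added injury replaces the missing signal. Transferrin coverslips without toxin would not show this, and normalizing to drug alone would not remove it.

I would therefore leave the role of clathrin open. Repeat the comparison at 2 hemolytic units/ml and several lower doses, scoring propidium iodide entry in all four treatment groups during the imaging window. Interpret only doses at which the toxin still stimulates uptake and chlorpromazine adds no permeabilization. A failure to inhibit counts against clathrin only under those conditions.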